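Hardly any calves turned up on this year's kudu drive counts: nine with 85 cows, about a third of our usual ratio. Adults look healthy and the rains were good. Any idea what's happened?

My best bet is that the calves were there but unseen. Kudu calves lie hidden for their first couple of months, and good rains mean taller cover. Your usual ratio would give about 27, so chance alone is unlikely unless you counted the same few groups repeatedly.

1. Calves may have been hidden or born late. Compare count dates and grass height with earlier years, and look for full udders or heavily pregnant cows. Check too whether new observers classed big calves as cows.

2. Fewer cows may have conceived. Gestation is about nine months, so this crop reflects conditions before the recent rains. Check the previous year's rainfall and whether mature bulls were heavily hunted. A drought effect should correct itself, while a bull shortage calls for lower offtake.

3. Calves may have died young, most likely from predation if adults look well. Look for increased leopard, hyena or jackal activity, and poor calf numbers in other antelope.

Repeat the same routes two or three times in the dry season, or put cameras at waterholes for three weeks. If the ratio recovers, it was visibility or timing. If it stays near 10 per 100, the shortfall is real, so go easy on cow offtake and use dung pregnancy tests next season to separate failed breeding from calf losses.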